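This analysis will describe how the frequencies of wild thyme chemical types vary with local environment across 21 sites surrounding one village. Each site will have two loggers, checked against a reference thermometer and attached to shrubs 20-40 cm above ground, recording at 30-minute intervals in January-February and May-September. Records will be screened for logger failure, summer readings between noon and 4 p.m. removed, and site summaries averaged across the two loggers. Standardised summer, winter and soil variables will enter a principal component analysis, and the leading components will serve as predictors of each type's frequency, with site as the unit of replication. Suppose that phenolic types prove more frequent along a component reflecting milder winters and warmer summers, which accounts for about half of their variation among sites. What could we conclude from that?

Think of what a thyme plant meets at these sites. It sits in cold air pooling near the ground on clear winter nights, then warms through summer mornings and endures hot, dry afternoons. Its chemical type is inherited and stays essentially fixed through all this, so the frequencies record which plants established and survived over many years. Loggers at shrub height sample that environment well, and because topography keeps the same hollows cold each year, one year's readings should rank the sites reasonably.

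I did wonder about dropping noon to 4 p.m., since the plant lives through those hours and they may be its most stressful. However, a sunlit logger then largely reports its own heating, which depends on how the shrub shades it. To overturn your result, the missing hours would have to reorder the sites substantially. A site that is hot at two o'clock is usually also warm in late morning and early evening, you keep twenty hours a day, and the winter data are untouched. A major reshuffle is unlikely, although you won't be describing peak heat.

The plant also experiences winter, summer and soil as a package, and its neighbours tend to be relatives. Nearby sites could therefore share types through dispersal alone. That would matter if the mild sites formed one cluster, which a map of sites and residuals will show, but half the variation across 21 sites is a correlation near 0.7 and would withstand a moderate loss of independence.

You could conclude that, around this village, phenolic types are more frequent where winters are milder and summers warmer, with that gradient accounting for about half of the variation among sites. This is a sound descriptive result, consistent with climate sorting the types. It doesn't separate frost sensitivity from summer tolerance or demonstrate adaptation, which would take transplants or controlled stress tests.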